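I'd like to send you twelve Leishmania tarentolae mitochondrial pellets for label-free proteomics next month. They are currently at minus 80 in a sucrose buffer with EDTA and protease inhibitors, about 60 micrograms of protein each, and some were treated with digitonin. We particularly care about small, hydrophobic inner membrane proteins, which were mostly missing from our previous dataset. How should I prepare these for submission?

Keep them frozen as they are and send them on dry ice. Sucrose, EDTA and digitonin can be removed during cleanup, and 60 micrograms is plenty.

1. Don't wash or clarify them, since you could lose membrane proteins.
2. Include a sheet listing groups, replicates, volumes, buffer composition and digitonin treatment, noting whether each is a pellet or extract. Ideally, compare only identically treated samples.
3. Send your previous protocol and target sequences, including translations of edited mitochondrial transcripts, which standard databases often lack.

I'd solubilize in 5% SDS without boiling, which aggregates hydrophobic proteins, then use S-Trap or SP3 cleanup. Splitting each sample between trypsin and chymotrypsin should help, because your targets may yield few usable tryptic peptides. If you have spare material, send that first for a pilot.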